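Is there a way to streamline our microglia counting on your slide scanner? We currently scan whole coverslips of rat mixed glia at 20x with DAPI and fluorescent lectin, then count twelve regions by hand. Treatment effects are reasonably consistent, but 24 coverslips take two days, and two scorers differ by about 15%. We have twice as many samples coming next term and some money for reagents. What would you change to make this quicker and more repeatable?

I'd add an antibody against PU.1 and automate the count. It labels microglial nuclei, which software separates much more reliably than lectin-stained cells that touch or branch. Also, if your lectin is IB4, it can leave ramified microglia lost in the astrocyte background in rat mixed cultures. Controls may then be undercounted, and rounding up can look like proliferation.

1. Choose an antibody validated for rat immunofluorescence. Fix in 4% paraformaldehyde for 15 minutes, permeabilize with 0.2% Triton, and try 1:100 to 1:500 overnight at 4°C with a far-red secondary. Keep IB4 for counting round, bright cells separately.
2. Scan at 20x with fixed exposures and several focus points, since microglia sit both above and below the astrocytes.
3. In QuPath, which is free, outline each coverslip, excluding the rim and damage. Detect DAPI nuclei, using StarDist if they're crowded, and classify them by nuclear PU.1 intensity.
4. Check against blinded, agreed manual counts of Iba1 or CD11b co-staining on about ten regions spanning control and treated samples, since treatment could change PU.1 brightness. Then lock the settings and run the batch.
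5. Report microglia per square millimeter and as a percentage of nuclei, averaging coverslips within each prep.

Allow a few days for setup, then expect a few hours of hands-on analysis per batch. If PU.1 is weak, use Iba1 and classify each nucleus by the signal immediately around it. Your lectin may work adequately, but before trusting existing scans for totals, double-stain untreated coverslips and check what fraction of Iba1-positive cells you find by lectin alone.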